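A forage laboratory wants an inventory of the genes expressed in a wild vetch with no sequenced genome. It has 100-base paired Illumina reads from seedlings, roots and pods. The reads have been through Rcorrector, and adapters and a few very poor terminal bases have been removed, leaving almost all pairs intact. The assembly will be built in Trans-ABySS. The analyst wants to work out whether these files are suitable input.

Start from how reads become a graph. A read of length L supplies L − k + 1 overlapping k-mers, so 100 bases give 76 at k = 25. One miscalled base corrupts up to 25 of them. Cutting the read to 70 bases removes any errors in its tail but leaves only 46 k-mers. Trimming therefore removes false branches at the price of true connections, which rare transcripts can least afford.

The balance depends on how well the assembler copes with the false branches. SOAPdenovo-Trans at k = 25 appears to cope poorly, although the mechanism is unproven, and light trimming can halve its BUSCO recovery. It needs corrected reads and a Q15 sliding window, even at the cost of nearly a quarter of the reads. So prepared, it can match Trinity at k = 21 or with multiple k-mers.

Here the assembler is Trans-ABySS, which shares Trinity's tolerance. The penalty for leftover errors is small, so retained coverage usually wins by a slight margin. Assemble the files as they stand, then assess BUSCO recovery, open reading frames and read mapping as usual.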